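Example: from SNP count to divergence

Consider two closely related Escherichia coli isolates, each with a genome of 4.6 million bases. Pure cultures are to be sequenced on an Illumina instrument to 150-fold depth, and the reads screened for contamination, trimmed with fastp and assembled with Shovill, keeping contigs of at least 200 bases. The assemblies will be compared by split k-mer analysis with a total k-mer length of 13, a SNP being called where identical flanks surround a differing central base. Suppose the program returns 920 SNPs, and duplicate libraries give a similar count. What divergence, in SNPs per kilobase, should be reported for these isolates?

No divergence should be reported from this run. The arithmetic gives 920 ÷ 4,600 = 0.20 SNPs per kilobase, but the k-mers are too short for the count to be trusted.

A split 13-mer has only 12 flanking bases, allowing about 16.8 million combinations, while the genome supplies 9.2 million positions across its two strands. Even in random sequence, roughly 40% of sites would share their flanks with an unrelated site. Identical flanks therefore do not establish that the same locus is being compared. If the program scores these collisions, it calls SNPs where no mutation exists. If it discards them as ambiguous, it loses a large share of the real SNPs. Duplicate libraries agree because the collisions belong to the genome sequence, and greater depth cannot remove them.

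Rerun the same assemblies with a total k-mer length of about 31, where chance matches are negligible, or align them directly. Then divide the new SNP count by the number of kilobases actually compared.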